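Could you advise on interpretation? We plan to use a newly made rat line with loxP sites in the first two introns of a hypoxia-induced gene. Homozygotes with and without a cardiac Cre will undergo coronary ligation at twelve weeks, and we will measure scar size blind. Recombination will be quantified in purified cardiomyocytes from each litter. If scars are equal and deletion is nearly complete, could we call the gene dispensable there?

Most reviewers would ask about incomplete deletion, but your cardiomyocyte measurements answer that.

I would ask why the only reference animals have had the gene altered too. A control with activity of its own uses up some of the room in which a treatment can act. In infected mice, a DMSO and polyethylene glycol vehicle can reduce bacteria and inflammation, leaving a good drug less to improve.

Here the loxP sites are the vehicle and deletion is the drug. Should the sites impair expression, both groups would be deficient, and you could dismiss a gene that protects the heart.

That is only a suspicion for your rats, and most floxed alleles work. However, the mouse Atf4 floxed allele MGI:4360510 acts as a null without Cre, its cassette having disrupted the first splice donor. Before breeding cohorts, sequence your insertion junctions and compare protein in hypoxic cardiomyocytes from Cre-negative homozygotes and wild-type littermates. Matching levels, healthy homozygotes and protein loss after Cre would make equal scars informative. A partial shortfall requires wild-type controls throughout, and absent protein requires another allele.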